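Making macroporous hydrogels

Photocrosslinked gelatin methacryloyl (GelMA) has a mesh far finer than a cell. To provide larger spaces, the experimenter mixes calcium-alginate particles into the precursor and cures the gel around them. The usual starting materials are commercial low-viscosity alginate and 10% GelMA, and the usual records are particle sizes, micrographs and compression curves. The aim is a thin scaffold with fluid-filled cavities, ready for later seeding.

The natural first choice is to use the alginate as supplied and soak the construct in citrate. Yet dissolving a particle does not ensure its removal. Citrate takes away the calcium, and the freed chains must then diffuse through GelMA, which probably holds long ones back. Even low-viscosity alginate can be around 170 kDa and linger after days of washing.

The decisive step is therefore to shorten the chains beforehand. Stir a covered 20 mg/mL solution at 80 °C for three days, aiming for roughly 16 kDa. Dialyze against water with a 3.5 kDa membrane, freeze-dry, and prepare particles from this material. Cast gels 1 mm thick and leach for 48 hours at 37 °C in phosphate-buffered saline containing 55 mM sodium citrate, then rinse. This long soak suits only acellular gels.

Support for clearance is qualitative, and experience differs between laboratories. Verify it by imaging fluorescein-labeled alginate before and after leaching, with unheated alginate as a control. Examine the center, and extend the soak if it still glows. Softness is no proof, since partly leached gels are also soft.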